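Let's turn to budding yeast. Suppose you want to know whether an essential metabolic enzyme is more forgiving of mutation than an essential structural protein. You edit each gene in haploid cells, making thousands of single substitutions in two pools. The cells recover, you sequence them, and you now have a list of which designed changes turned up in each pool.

What does it take to get on that list? A cell only has to be in the flask. It may have a useless gene and be living on protein made before the edit. That grace period can differ between your two genes, so the list can exaggerate one's tolerance more than the other's.

So you make the cells keep dividing. Take a baseline, then passage three cultures of each pool in exponential growth, carrying about a thousand edited cells per variant. Each passage contributes log2 of final over starting density to your generation count. Sequence at five, ten and fifteen generations, at similar depth per variant, and plot the fraction of edits with fewer than about ten reads.

Now wait for both curves to flatten. At that shared endpoint, divide the substitutions remaining by those you designed. Fifteen is a starting guess borrowed from limited bacterial evidence, so let your yeast curves tell you whether to continue. And watch individual trajectories, because slow, living variants eventually get diluted away too.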